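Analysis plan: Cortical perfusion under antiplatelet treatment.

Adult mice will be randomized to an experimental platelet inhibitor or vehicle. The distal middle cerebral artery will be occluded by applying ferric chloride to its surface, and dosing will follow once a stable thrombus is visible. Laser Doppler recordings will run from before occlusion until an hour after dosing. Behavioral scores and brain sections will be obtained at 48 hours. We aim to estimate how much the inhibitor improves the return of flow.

Reflow data can reveal an antithrombotic effect only when thrombosis would otherwise keep flow low. That condition can fail with a bare intraluminal filament, whose withdrawal restores most perfusion by itself, and collagen coating is intended to remedy that failure. Here, ferric chloride produces a thrombus in the artery, and there is no mechanical plug to withdraw. We will therefore use the model unchanged and perform a standard two-group analysis.

1. Each trace will be normalized as 100 × signal / preocclusion baseline, because raw Doppler units depend on probe placement.
2. Animals will qualify if they have a visible occluding thrombus and meet a flow threshold fixed before the study. Eligibility will be decided before dosing so that treatment cannot influence it.
3. Unsuccessful occlusions and surgical vessel ruptures will be excluded and listed. Animals that simply fail to regain flow will remain, since removing them would select on the outcome.
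4. The primary endpoint will be mean normalized flow over the final ten minutes of recording. Each mouse will contribute one value, extracted by an analyst unaware of allocation.
5. Group size will be set beforehand from vehicle variance in this preparation and the smallest worthwhile improvement, with an allowance for losses.
6. We will report the treated mean minus the vehicle mean, with a 95% confidence interval and Welch's t test. Full time courses will be plotted to display any reopening and reocclusion.
7. Secondary analyses will compare swelling-corrected infarct volumes and neurological scores at 48 hours. Deaths and bleeding will be reported for each group.

A higher treated mean, with an interval excluding zero, will support improved reflow. A narrow interval around zero will count against a useful effect at this dose and timing, while a wide one will be reported as inconclusive.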